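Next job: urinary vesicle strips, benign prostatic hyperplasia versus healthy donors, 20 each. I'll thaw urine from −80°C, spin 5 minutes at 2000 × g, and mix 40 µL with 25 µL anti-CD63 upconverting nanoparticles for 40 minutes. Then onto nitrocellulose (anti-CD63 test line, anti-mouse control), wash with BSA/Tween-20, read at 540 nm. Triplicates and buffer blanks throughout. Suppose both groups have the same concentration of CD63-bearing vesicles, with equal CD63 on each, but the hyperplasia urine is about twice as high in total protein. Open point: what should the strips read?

Let's draw what makes the line glow. A vesicle has to bind anti-CD63 on a nanoparticle and anti-CD63 on the membrane. We have stipulated equal vesicle numbers and equal CD63, so any difference must come from the surrounding urine or from handling.

Could extra soluble protein stick particles to the line? Our buffer blanks contain no urine, so they wouldn't subtract that. But ordinary urine has roughly 0.05 to 0.1 mg/mL protein, so doubling it adds only about 2 to 4 µg per strip. That is too little to change viscosity appreciably and small beside a typical BSA wash. Albumin and most other urinary proteins have no reason to bridge two anti-CD63 antibodies, and Tween removes weak sticking. For protein to drive the comparison, nonspecific binding would need to be a substantial share of the signal and scale with concentration, which is unlikely. Upconversion also avoids urine autofluorescence, and the wash clears coloured solutes.

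The other loss we assume cancels is thawing followed by spinning. Uromodulin and salt precipitates can trap vesicles and carry some into the pellet. That would bias us if one group consistently precipitated more, but twice the total protein does not imply twice the uromodulin, since the excess may well be albumin or other plasma proteins. Warming and mixing every sample fully before the brief spin should keep losses modest and similar.

We should therefore expect about the same blank-corrected test-line signal at 540 nm in both groups, a ratio near one with donor scatter, and valid control lines throughout. Vesicle-depleted urine or an irrelevant-antibody line would confirm that the matrix background is low. We should compare signals per volume of urine, because dividing by total protein would make the hyperplasia samples appear to have half the CD63 despite identical vesicle concentrations.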